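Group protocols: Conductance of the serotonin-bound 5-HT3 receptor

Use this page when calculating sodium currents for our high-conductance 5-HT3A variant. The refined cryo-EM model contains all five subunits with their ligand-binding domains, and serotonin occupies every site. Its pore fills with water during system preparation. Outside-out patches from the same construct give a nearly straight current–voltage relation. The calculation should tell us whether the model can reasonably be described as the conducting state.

Take the restraint reference from a long, free simulation. An open gate does not guarantee open access: the extracellular fenestrations that feed it may be pinched in the refined model. Pinning that model in place can yield only a fraction of the true inward current, making a linear channel appear to rectify.

1. Ease the system in with 5 ns of backbone restraint at 5 kcal/mol/Å², 20 ns of gradual release and 25 ns of free equilibration. Gradual release avoids a sudden disturbance.
2. **Give about four replicates 1 µs each with no field and a free backbone.** This matters most, as the protein can need many hundreds of nanoseconds to loosen. Distance restraints of about 0.25 kcal/mol/Å² stop serotonin escaping.
3. Plot RMSD by domain, pore water content, and pore, apical and fenestration radii. Keep only the plateau region, because earlier frames are still changing.
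4. Record at least two snapshots with hydrated pores and representative fenestrations before seeing any currents. This samples frame dependence without favoring a desired answer. Collapsed pores cannot be used. If all collapse, try restraining just the pore during relaxation, although that option is unvalidated.
5. Anchor each backbone to its own snapshot at 5 kcal/mol/Å² to resist deformation by the field. Treat the cryo-EM model likewise to reveal what relaxation changed.
6. Set E = V/Lz, with Lz the box height, for 0, ±100 and ±250 mV. Run three or more 150 ns replicates per voltage, lengthening those with few crossings to reduce counting noise.
7. Compute I = Q/t from net charge transferred. Check both directional slopes and their ratio against the patches, since a correct outward slope can hide poor entry.
8. If unexpected rectification remains, sort crossings into lateral and apical routes, and look for sodium that reaches the vestibule and falls back through the pore. Rerun the transmembrane domain alone. Its conductance will be too high, but a straightened curve implicates the missing domains. Test the route experimentally by neutralizing its acidic residues.

Validation of this protocol is narrow, so always report the control. Some rectification may persist, and outward conductance may come out too high.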